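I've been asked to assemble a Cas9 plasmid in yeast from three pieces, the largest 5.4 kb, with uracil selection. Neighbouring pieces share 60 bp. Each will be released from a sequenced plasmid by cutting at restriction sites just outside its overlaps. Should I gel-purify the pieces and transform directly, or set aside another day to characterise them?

I'll be choosing DNA by length, and length lumps together molecules that differ only slightly. My largest piece would look the same without an overlap. With long PCR products that matters: some probably emerge with incomplete ends, and yeast then circularises the backbone without them.

But that problem needs a PCR to make the ends, and I have none. These overlaps are already present in sequenced plasmids, and the cuts fall outside them, so each released piece carries both. There is no amplification to troubleshoot or polymerase to replace.

I'll take the direct route: digest, purify the three bands, transform about 50 fmol of each, and screen the colonies as usual.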